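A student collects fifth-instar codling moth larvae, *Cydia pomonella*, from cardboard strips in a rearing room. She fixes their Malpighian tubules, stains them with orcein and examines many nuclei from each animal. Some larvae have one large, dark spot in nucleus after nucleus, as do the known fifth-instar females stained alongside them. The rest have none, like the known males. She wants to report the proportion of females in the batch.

**1. These large nuclei come from codling moth. Why does the species matter?**

The spot is sex chromatin, formed from copies of the female's W chromosome. In codling moth it stays large and single even in highly polyploid nuclei, so fifth instars are suitable for scoring. Her controls confirm that it is visible in this material.

**2. When would a larva without a spot be wrongly called male?**

That happens when females stop showing the body at the stage examined. In *Lobesia botrana*, it is clear in third instars but tiny or absent in the large nuclei of fifth instars, however good the stain. For that species she would need younger larvae or a look at the gonads. Codling moth does not show this loss.

**3. How should she obtain the proportion?**

She should score larvae with a consistent body as female and well-stained larvae without one as male, then divide the number of females by the number of larvae. She needs neither a correction nor a younger batch.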